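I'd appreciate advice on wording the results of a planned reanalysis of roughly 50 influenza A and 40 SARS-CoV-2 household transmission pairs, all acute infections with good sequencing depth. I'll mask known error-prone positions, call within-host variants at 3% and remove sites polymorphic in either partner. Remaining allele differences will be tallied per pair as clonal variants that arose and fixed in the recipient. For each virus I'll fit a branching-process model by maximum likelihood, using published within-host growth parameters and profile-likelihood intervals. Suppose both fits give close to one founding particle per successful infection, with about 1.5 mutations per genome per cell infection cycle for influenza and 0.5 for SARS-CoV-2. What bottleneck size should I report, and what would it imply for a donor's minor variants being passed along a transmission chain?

Your inference rests on the fact that a new mutation readily becomes clonal only when the infection descends from a single early lineage, so what matters is whether anything else could supply those counts.

The 3% cutoff could make a rare inherited donor allele look new, or a recipient allele at 98% look fixed. However, an allele going from below 3% to above 97% itself points to very few founders, barring strong selection. Rare variants also make up only a small share of the donor's population at any site. These errors could inflate the mutation estimate, but are unlikely to turn a wide bottleneck into a narrow one. Refitting at other thresholds that the data support would show how much they matter.

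Sample handling could also contribute. Swabbing and extraction subsample genomes, reverse transcriptase and PCR introduce errors, and mismatched primers can favour one allele. To create a false clonal difference, though, an artefact must take over essentially all reads, which generally requires very few input templates or a recurrent site-specific fault. Depth alone does not exclude low input, but acute samples and your masking make this an unlikely source of most counts.

I would write: "For both viruses, the data support a very tight transmission bottleneck, with most successful infections founded by a single viral particle." Give the mean conditional on successful infection, with its profile interval, since the underlying Poisson mean can be below one. State that this counts lineages that establish, rather than particles inhaled, and that both it and the mutation estimates depend on the assumed growth parameters.

A donor's minor variants will therefore usually be lost. With one founder, a neutral variant at 5% has about a 5% chance of passing on, and when it does, it starts out fixed in the recipient. Chains should show frequent loss and occasional abrupt fixation, with little persistent shared polymorphism and strong drift at transmission.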